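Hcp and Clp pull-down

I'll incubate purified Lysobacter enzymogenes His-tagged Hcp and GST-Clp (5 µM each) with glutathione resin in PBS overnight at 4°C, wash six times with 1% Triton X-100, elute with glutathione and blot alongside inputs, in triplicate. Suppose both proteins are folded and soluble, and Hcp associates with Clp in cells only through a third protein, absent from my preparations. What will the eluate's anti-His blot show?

Let's ask what makes a band. The antibody detects His tags in whatever glutathione releases. GST-Clp will bind the resin, but without the bridging protein, Hcp has no specific attachment and should wash away.

Could Hcp stay by sticking to GST or the beads? Overnight incubation gives it the opportunity, but it would need to survive six detergent washes and then come off with glutathione. That requires fairly persistent binding or aggregation. Folded, soluble Hcp gives us no particular reason to expect either, so a trace on a long exposure is the most we would anticipate. A parallel GST-only sample would help identify such background.

Could something else light up? Abundant GST-Clp might cross-react faintly, or react strongly if its vector also encodes a His tag. However, it would run at roughly 50 kDa, well away from Hcp at roughly 20 kDa.

We therefore expect no appreciable Hcp band in the eluate, with a clear band in the input. Once anti-GST or a protein stain confirms that the bait was recovered, we can read this as no detectable direct binding, which is consistent with an indirect association in cells.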